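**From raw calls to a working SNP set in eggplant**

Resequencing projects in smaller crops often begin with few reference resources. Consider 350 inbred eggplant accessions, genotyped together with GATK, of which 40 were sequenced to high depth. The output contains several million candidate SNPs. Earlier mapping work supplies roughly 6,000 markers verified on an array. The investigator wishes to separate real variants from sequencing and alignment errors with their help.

The appropriate tool is variant quality score recalibration (VQSR), but the markers must themselves be screened first. An array establishes that a site is polymorphic. It cannot establish that the present reads cover that site cleanly, and VQSR sees only the read annotations.

An unscreened list does harm twice. As training data, its poorly called members make artifacts appear normal. As truth data, they determine the threshold, because a 99.9% tranche must accommodate all but the lowest-scoring 0.1%. A small minority of bad markers can thus swell the output substantially with doubtful SNPs. Supplementing the training data leaves this second problem in place.

**Procedure.** Extract the annotated marker records from the raw joint calls. Reject those with QD < 2, FS > 60, MQ < 40 or SOR > 3, confirming the limits against the observed distributions and counting the markers retained. Assign only these to both training and truth in VariantRecalibrator. The prior follows Q = −10 log10(1 − p), giving about 13 when p is 0.95. Leave the main callset unfiltered and recalibrate it on DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff. Apply the model at 99.9% sensitivity.

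**Evaluation.** Prepare two alternatives, using hard filters alone and VQSR with unscreened markers. Subtract the SNPs that all three approaches accept, as these conceal their differences. Construct a benchmark from the high-depth accessions, requiring hard-filter passes, complete genotypes, a minor allele count of at least two and heterozygosity no greater than 20%. Compare each residual set with it by principal component analysis and linkage disequilibrium decay. Indistinct clusters and steeper decay point to false positives and justify trying a stricter tranche.

**Limits.** The supporting evidence is narrow and indirect, and the benchmark depends on hard filters too, so evaluate each new cohort. Where populations are extremely divergent or no trusted markers exist, hard filtering alone remains defensible.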